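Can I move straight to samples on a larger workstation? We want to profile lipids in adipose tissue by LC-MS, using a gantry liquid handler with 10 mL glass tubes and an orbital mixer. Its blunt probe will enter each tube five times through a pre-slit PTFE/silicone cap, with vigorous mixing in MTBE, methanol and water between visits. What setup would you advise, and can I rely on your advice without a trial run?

Plan on plain PTFE discs, but do run a trial. Silicone-backed septa release intense polysiloxane contamination when repeatedly pierced and vortexed with MTBE, and unbacked discs reduce it more than 100-fold. That is established for one robot with 2 mL vials. Your tubes and pre-slit caps could behave differently, so don't assume they are clean.

Without a trial, you can rely on discs removing the cap's silicone, and on their failing to reseal. Add labeled standards first and keep waiting tubes at 4°C. Weigh a pierced tube of solvent across your longest wait, since standard ratios can conceal evaporation.

Blunt needles occasionally core discs. A conical side-port needle works consistently, though the evidence is qualitative, so watch how it performs on your handler.

For the trial, give blanks all five entries and every mixing step under each closure, and compare the polysiloxane peaks spaced 74.019 Da apart. If both are low, keep your caps. If both are high, investigate solvents, other vials and the LC. If discs are sharply lower, switch both closure and needle.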